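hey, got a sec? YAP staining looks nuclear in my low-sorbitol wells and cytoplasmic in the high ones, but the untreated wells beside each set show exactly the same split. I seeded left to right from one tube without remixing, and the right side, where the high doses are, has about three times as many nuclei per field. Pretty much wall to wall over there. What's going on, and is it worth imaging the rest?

That's almost certainly cell density. The cells probably settled in the tube as you seeded, so the right side got more, and crowding drives YAP into the cytoplasm through Hippo signaling and reduced spreading. Your untreated wells show the same split, so you don't need sorbitol to explain it.

I wouldn't image the rest for a dose response, because dose and density change together and normalizing won't separate them. The crowded wells also have little nuclear YAP left to lose. It is worth ten minutes comparing the low doses with their untreated neighbors, since that comparison is still fair. Save a few untreated fields from both sides too, as they're good evidence that your staining reports YAP localization properly.

For the repeat, make a single-cell suspension and remix before every row or column. Leave the plate level at room temperature for 15 to 20 minutes so the cells settle evenly, and aim for about 50% confluence at treatment. Check both sides under the microscope before dosing. Scatter doses and controls across the plate, with at least three wells each, and fill the outer wells with PBS if it's a 96-well.

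Keep serum and medium changes identical, and fix at a consistent time, because sorbitol can move YAP in either direction depending on dose and duration. If you haven't settled on conditions, try 0.2 and 0.4 M at 30 minutes, 1 hour and 3 hours. Go straight into 4% formaldehyde, since a PBS wash starts reversing the stress. If you're looking for nuclear entry, add a deliberately dense set with the full dose range, so YAP starts out cytoplasmic.

When you analyze it, plot the nuclear to cytoplasmic ratio against nuclei per field. A real sorbitol effect will show up as a difference between treated and untreated fields at the same density.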